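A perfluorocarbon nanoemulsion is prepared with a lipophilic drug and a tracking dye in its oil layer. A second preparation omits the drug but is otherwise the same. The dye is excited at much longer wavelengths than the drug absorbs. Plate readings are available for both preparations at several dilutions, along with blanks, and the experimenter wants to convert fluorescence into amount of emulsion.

Each reading is F = blank + b × c, where c is droplet concentration and b is brightness per droplet. At equal c, concentration cancels:

R = (loaded − blank)/(drug-free − blank) = b(loaded)/b(drug-free).

A shared conversion therefore requires R = 1. Distant spectra cannot guarantee this, because a drug packed beside a dye can alter b. With curcumin, expect R below 1 for DiD but near 1 for its homologue DiR. Evidence for that ranking is slim, so measure R across independent batches. Choose a dye giving 1 within batch variation, or calibrate each preparation separately.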